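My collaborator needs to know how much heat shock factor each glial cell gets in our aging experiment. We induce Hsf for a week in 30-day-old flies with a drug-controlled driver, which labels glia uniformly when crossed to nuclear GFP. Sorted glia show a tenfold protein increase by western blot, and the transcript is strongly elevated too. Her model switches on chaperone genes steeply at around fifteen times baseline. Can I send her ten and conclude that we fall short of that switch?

Measure the fraction of glia that accumulate Hsf before sending her a number. A driver can fill every cell with GFP while a second protein appears in only a few, and neither RNA nor protein from pooled cells would expose the difference. Evidence on how often this happens is thin, so your own tissue has to settle it.

Label brains for Hsf, DNA and the glial marker Repo after the same week of dosing, alongside undosed flies of equal age. Select nuclei without viewing the Hsf channel, then quantify Hsf above background within the detector's range. A common rise across glia supports ten. If you see a distinct bright subset, let the undosed brains define positivity and record the positive fraction, f, per animal.

With comparable cells and the rest at baseline, positive glia average 1 + 9/f times normal. An f of 0.3 would mean 31-fold, well past her switch. Weak induction in apparently negative cells would lower that figure, so compare it with your images.

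Send her both levels and their proportions, so she can compute each group's chaperone response before combining them.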